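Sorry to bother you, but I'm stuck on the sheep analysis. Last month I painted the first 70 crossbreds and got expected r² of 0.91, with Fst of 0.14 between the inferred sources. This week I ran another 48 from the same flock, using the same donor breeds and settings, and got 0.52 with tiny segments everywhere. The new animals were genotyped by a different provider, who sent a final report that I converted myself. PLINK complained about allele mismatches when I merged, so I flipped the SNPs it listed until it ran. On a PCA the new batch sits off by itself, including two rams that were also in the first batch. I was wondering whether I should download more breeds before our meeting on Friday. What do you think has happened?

This is almost certainly an allele coding mismatch between the providers, so more breeds won't help. The two rams give it away, because the same animal should land in the same place on the PCA.

Illumina reports can give TOP, Forward or A/B alleles, and your batches probably use different conventions. Flipping until PLINK runs only removes the visible conflicts. It misses A/T and C/G SNPs and can leave wrongly assigned alleles in place, which chops the painting into tiny segments.

I'd work through it in this order:

- Compare each ram's two sets of genotypes, using matching IDs and --merge-mode 7 in PLINK 1.9. They should agree at over 99%. Errors confined to A/T and C/G SNPs indicate strand, while opposite homozygotes at other SNPs indicate swapped alleles. Random disagreement suggests that SNP or sample order slipped during conversion.
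- Ask the provider today for the chip manifest, genome build and an export in the same convention as your first batch. Your report may already contain the right columns.
- Reconvert from the original report, discarding the flipped files. Match by SNP name and take positions from your first batch's map, since the providers may use different sheep assemblies.
- Keep shared autosomal SNPs with call rates above 95% in each batch, and drop the A/T and C/G ones. Use --keep-allele-order so PLINK 1.9 doesn't silently swap alleles on export.
- Plot allele frequencies for one batch against the other. Points along the opposite diagonal are still miscoded.
- Once the rams agree and the batches overlap on the PCA, remove the duplicates, rephase everything together and repaint. Expected r² should return to around 0.9.

If it stays low, repaint the original 70 on the same shared SNPs. A drop there too means the chips overlap too little, and you'll need imputation.

This is probably a day's work. If the export doesn't arrive by Friday, present the first 70, whose results are unaffected.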